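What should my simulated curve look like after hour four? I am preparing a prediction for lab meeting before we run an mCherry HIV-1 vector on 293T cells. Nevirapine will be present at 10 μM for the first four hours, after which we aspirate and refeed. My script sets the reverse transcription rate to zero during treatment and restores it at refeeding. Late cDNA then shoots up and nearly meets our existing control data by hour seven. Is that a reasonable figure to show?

Redraw it so that cDNA stays level or creeps upward for the first few hours, more slowly than the control rose at the beginning. Show late cDNA as more strongly held back than early cDNA, and mark the recovery time as unknown.

Your script produces a burst because it stores particles unharmed and gives them full activity the moment you refeed. Adding decay helps, since exp(−0.3 × 4) leaves only about 30% after four hours at 0.3 per hour. Don't stop there, though. Decay combined with instant drug removal still tends to be too optimistic.

Residual drug could matter too. With relative rate approximately 1/(1 + C/0.1 μM), retaining a tenth of your dose slows synthesis about elevenfold. Whether retention, off-target effects or a cellular response actually explains the suppression is untested. The evidence is also thin, although it concerns conditions like yours.

Put this plan on the next slide:

1. Run your pulse beside a drug-free culture and one that is refed with nevirapine. Handle them identically. Without the latter, leakage through the block can pass for recovery.
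2. Collect early and late cDNA at refeeding, each hour afterward and the following day, to see whether the missing DNA eventually appears.
3. Plot everything relative to a single drug-free reference, and compare the slope after refeeding with the control's first rise. Giving each curve its own 100% erases the deficit.
4. Try different doses, treatment lengths and rinse counts. A gain from rinsing implicates carryover, while worsening with longer treatment suggests particles are being lost.
5. Fit your script and look specifically at errors after refeeding. If it runs high, add a delay or a share of particles that never restart, then predict a treatment schedule it has not seen.

Don't describe the culture as synchronized unless those measurements show a quick restart. Red cells three days later won't establish when synthesis resumed.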